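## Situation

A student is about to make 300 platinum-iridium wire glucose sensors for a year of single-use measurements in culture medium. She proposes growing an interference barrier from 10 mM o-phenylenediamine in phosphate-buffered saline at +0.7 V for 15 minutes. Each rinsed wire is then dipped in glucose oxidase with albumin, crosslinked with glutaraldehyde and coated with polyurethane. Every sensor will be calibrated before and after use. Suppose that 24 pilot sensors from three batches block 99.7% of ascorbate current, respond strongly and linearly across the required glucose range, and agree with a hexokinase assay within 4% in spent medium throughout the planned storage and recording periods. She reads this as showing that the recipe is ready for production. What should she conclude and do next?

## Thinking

Three hundred sensors is a large commitment, so I want to know whether the pilot could look this good while missing something that matters in use.

My first thought is that the phenylenediamine film might exclude hydrogen peroxide along with ascorbate, giving excellent rejection from a nearly dead electrode. The strong glucose response rules that out. The enzyme dip, glutaraldehyde or polyurethane solvent might damage the barrier, but the pilot sensors went through those steps and still block 99.7% of the ascorbate current.

Ascorbate is only one interferent, and culture medium contains other oxidizable compounds, proteins that foul surfaces, and often pyruvate, which consumes peroxide. Any of these could bias a sensor that behaves well in buffer. However, agreement within 4% with hexokinase, a chemically independent method, was obtained in spent medium itself, so their combined effect is evidently small. Glucose oxidase also needs oxygen, and a shortage would flatten the response at high glucose. Linearity across the required range, together with accuracy in the working medium, gives me no reason to suspect that here.

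Time seems the most serious candidate, because enzyme activity decays and these thin films can lose selectivity. Glucose calibration alone would not necessarily reveal a failing barrier. Yet the stated agreement holds throughout the planned storage and recording periods, which is the ageing test I would otherwise request. Each sensor is used only once, so wear from repeated use does not arise, and calibration before and after will expose individual failures or sensitivity drift.

Finally, could she have had one lucky fabrication day? Twenty-four sensors from three batches make that unlikely. They cannot guarantee that all 300 will work, but an occasional dud would cost her one measurement and should be caught by the calibrations already planned.

None of these objections survives the evidence, and I am confident that her reading is sound. She should make the 300 sensors with the recipe unchanged and begin her measurements.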